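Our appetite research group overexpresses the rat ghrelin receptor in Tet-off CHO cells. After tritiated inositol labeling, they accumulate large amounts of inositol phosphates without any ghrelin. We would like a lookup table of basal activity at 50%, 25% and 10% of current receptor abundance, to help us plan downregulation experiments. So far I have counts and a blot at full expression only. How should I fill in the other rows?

Pencil in roughly 90%, 80% and 55%, and then replace those entries with measurements. Multiplying your counts by the protein fraction could badly underestimate activity. An abundant receptor with strong constitutive activity can behave as though it has a large reserve, so most of the protein adds little signal. Saturation of G protein, phospholipase C or labeled substrate is the likely reason, though it is unproven.

These provisional entries are borrowed from limited evidence on US28, so your receptor needs its own curve.

1. Grow cells with no doxycycline and with 1–1000 pg/ml. Add doses wherever protein drops sharply, which may be between 10 and 100 pg/ml.
2. Blot and assay parallel wells at every dose. Take several exposures and run serially diluted lysate to quantify weak bands and find your detection limit. Call the fraction of protein remaining R.
3. Divide each well's inositol phosphate counts by its total incorporated label.
4. Take background from CHO cells lacking the receptor. Fully repressed cells may leak enough receptor to signal, so using them would subtract real activity.
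5. Calculate S = (treated − background)/(untreated − background), and plot S against R.
6. Fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. My entries assume K = 0.1. Inspect the fit at the low end, and read your table from the measured curve.
7. Confirm that a coupling-defective receptor gives background readings, and run a lithium chloride time course to see whether substrate depletion is flattening your highest values.

Remember that the blot reports total protein, which may differ from surface receptor. Your curve may also be closer to proportional if activity or starting expression is lower than you think. If a band disappears, record it as below detection and still assay those cells, because they may signal substantially.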